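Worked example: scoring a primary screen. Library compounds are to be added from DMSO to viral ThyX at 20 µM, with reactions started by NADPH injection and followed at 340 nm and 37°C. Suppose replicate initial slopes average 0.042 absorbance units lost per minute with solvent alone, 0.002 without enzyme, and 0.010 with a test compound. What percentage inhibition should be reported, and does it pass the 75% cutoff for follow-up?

The fall in absorbance at 340 nm measures NADPH oxidation. Some occurs without enzyme, so we first subtract that background from both rates.

The solvent control gives 0.042 − 0.002 = 0.040 absorbance units per minute, and the test compound gives 0.010 − 0.002 = 0.008. The remaining activity is therefore 0.008/0.040 = 0.20, and inhibition is 100 × (1 − 0.20) = 80%.

Could the compound be inhibiting by aggregation or nonspecific sticking? Some library compounds do so at 20 µM, and these slopes cannot reveal the mechanism. However, that would change neither the measured inhibition nor whether it meets the cutoff. A primary screen selects compounds for closer study, and specificity is assessed during that follow-up.

The 75% cutoff corresponds to a corrected rate of 0.010, or an observed slope of 0.012 absorbance units per minute, and the test slope is below this. The compound should be reported as giving 80% inhibition at 20 µM, and it passes for follow-up.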